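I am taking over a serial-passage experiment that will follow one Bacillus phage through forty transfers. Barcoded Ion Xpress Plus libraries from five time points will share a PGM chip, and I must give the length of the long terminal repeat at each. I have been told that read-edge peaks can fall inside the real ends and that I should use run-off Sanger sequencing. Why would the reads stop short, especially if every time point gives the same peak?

The cause is unknown. Terminal DNA might be lost from the library, or a nick or fragmentation hotspot might create a favoured edge inside the end.

The effect itself is clear enough to plan around. In these libraries from long-repeat Bacillus phages, a dominant peak can lie about 75 bp inside the terminus while matching the coverage step. Five agreeing samples could therefore give me the same underestimate five times. Sequencing virion DNA directly bypasses the library, so it should work under either explanation.

I will confirm that reads bridge the contig ends and pick candidates where the strongest read edges border the doubled coverage. Each end gets an outward-facing primer inside the repeat, 150–250 bp from its candidate. In the Sanger traces I expect the signal to roughly halve at an untemplated A, and I will call the preceding base. A trace with neither feature means walking further with a new primer.

I will save virion DNA at all five time points and calculate each length from its own pair of run-off traces.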